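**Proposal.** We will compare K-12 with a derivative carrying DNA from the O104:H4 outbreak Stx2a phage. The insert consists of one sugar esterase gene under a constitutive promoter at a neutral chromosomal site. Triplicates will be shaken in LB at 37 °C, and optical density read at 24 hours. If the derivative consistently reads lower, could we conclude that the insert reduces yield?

**Review.** A late reading on a strain with phage DNA raises the question of whether cells failed to grow, or grew and were then destroyed. With the complete outbreak prophage, K-12 can grow normally in LB and then sink to roughly 10-30% of its parent's final density, probably through spontaneous induction. That cannot be assumed of every Stx2a phage, but it is why lysogens need full curves and phage-to-chromosome ratios before anyone blames metabolism.

Induction, however, requires a prophage, with its regulatory switch and its replication and lysis genes. This insert supplies only an esterase, so the derivative has gained nothing that could enter a lytic cycle.

The ordinary reading is therefore sound, and phage copy measurements would add nothing. Run the triplicates as proposed, and report a reproducible deficit as a yield cost of the insert in LB.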